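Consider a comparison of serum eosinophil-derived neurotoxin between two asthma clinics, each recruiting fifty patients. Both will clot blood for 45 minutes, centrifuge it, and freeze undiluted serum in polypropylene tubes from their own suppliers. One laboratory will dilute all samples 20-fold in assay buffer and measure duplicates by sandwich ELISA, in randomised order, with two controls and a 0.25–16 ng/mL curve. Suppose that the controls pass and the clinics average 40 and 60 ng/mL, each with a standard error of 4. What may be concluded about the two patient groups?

The clinic means differ by 20 ng/mL, with a standard error of about 5.7, giving a 95% confidence interval of roughly 9–31 ng/mL. After 20-fold dilution, the means correspond to 2 and 3 ng/mL, comfortably within the curve. Measurement in one laboratory and in randomised order leaves little room for an assay bias between clinics.

The storage tubes do differ, and eosinophil-derived neurotoxin (EDN) is a cationic protein that can adsorb to surfaces. To explain the result, however, one brand would have to remove a third of the EDN even if the other removed none. Undiluted serum contains roughly 70 mg/mL of protein, about a million times the mass of EDN, and albumin and other abundant proteins rapidly coat the limited polypropylene surface. Adsorption matters mainly in dilute, protein-poor solutions. Any difference between brands here is likely to be a few percent at most, and the dilution step is common to both sets of samples.

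Eosinophils also release EDN while blood clots, so serum values depend on handling before centrifugation. A substantial difference in clotting time could produce a gap of this size, but both clinics use 45 minutes. A large temperature difference could also matter, although nothing suggests one, and ordinary variation between rooms is unlikely to account for a 50% increase.

It is reasonable to conclude that the second clinic's patients have higher mean serum EDN, by about 20 ng/mL or 1.5-fold, and that the tube supplier is not a credible explanation. This is consistent with greater eosinophil numbers or activity in that group. The comparison alone does not show whether asthma phenotype, severity, treatment or referral patterns account for the difference.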